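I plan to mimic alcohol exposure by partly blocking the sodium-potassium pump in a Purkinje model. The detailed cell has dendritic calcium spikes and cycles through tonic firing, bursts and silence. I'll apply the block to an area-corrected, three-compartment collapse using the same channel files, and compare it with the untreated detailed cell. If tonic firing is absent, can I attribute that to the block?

Mismatched kinetics would be most people's first thought, but your shared channel files exclude that. Your two conditions do differ, though, in the gap between their spike generators. Collapsing a tree narrows it regardless of area correction, and that alone can remove a mode.

A short Purkinje model loses tonic firing with its pumps intact, probably because somatic activity immediately ignites the dendrites. You would be crediting alcohol with something the reduction does unaided.

Recover the untreated cycle first. More dendritic load won't achieve it, so add length, as one slender, active coupler between the soma and three dendritic cylinders. Take 400 µm by 3 µm as a first guess only, and tune at your axial resistivity, updating the area correction, until every phase matches. Should bursts drop out, try both shortening and lengthening. Then apply the same progressive block to both models. If the cycle is pump-driven, each should pass through continuous bursting into depolarization block.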